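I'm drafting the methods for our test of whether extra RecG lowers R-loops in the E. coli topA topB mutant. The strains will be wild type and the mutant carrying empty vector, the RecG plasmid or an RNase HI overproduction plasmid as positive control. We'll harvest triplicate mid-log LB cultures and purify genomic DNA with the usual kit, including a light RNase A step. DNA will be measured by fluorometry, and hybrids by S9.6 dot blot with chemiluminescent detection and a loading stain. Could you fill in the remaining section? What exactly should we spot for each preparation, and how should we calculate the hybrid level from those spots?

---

What to spot depends on what else S9.6 could see in these preparations. A growing E. coli cell holds roughly five to ten times more RNA than DNA, while hybrids probably make up well under one percent of the DNA. If even one percent of the RNA survives the kit, it will outweigh your target. Light RNase A digestion preferentially removes single strands, leaving duplex RNA, which S9.6 also binds. The weaker affinity may not offset that excess, and DNA fluorometry would not reveal it. Since topoisomerase loss alters transcription, I wouldn't assume this background is equal across strains.

Harsher RNase A treatment is a poor remedy because it can attack hybrids too, especially in low salt. RNase III is the better choice for removing duplex RNA. Plasmid DNA worries me less for normalization, since twenty copies of a 6 kb vector amount to only a few percent of a chromosome. Some R-loops may be lost when extraction releases supercoiling, but that mainly limits you to a relative measure of recovered hybrids.

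Your RNase HI strain shows that the signal responds biologically, but cannot tell you how much of each other sample is background. I think that background is a substantial enough risk to measure in every preparation.

So digest each preparation with RNase III in magnesium buffer, then split it, giving half RNase H and half buffer alone under identical incubation. Clean up, requantify and spot both halves, undenatured, on the same membrane as matching twofold series, for example 400, 200, 100 and 50 ng. Using only spots in the linear range, subtract local background and divide each S9.6 intensity by its loading stain. The hybrid level is the RNase III value minus the RNase III plus RNase H value. Average the dilutions within each culture, express this relative to the mutant with empty vector, and run statistics on the three independent cultures.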